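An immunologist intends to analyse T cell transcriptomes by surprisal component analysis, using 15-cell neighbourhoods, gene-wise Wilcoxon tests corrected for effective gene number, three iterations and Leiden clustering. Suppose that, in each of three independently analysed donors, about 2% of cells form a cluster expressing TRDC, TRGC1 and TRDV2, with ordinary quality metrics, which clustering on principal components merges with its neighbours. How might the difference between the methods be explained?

The natural reading is that surprisal component analysis has resolved a real population of γδ T cells, most likely the Vδ2 subset. Principal components favour directions that explain much of the total variance. A population making up 2% of cells, distinguished by a few receptor genes while sharing much of its programme with cytotoxic or innate-like αβ T cells, contributes little variance and is easily merged with them. Surprisal analysis instead scores how unexpected each gene's expression is within a small neighbourhood, so a few sharply localised markers can carry substantial weight. Iteration then refines the neighbourhoods and sharpens the separation.

Could testing thousands of genes in every neighbourhood, and then iterating, have built a cluster from noise? The correction for effective gene number limits that risk, but the stronger evidence is the result itself. Chance clusters would be marked by different, largely unrelated genes in each donor. Here, three independent analyses recover the same genes, which encode parts of one receptor and come from two separate loci, gamma and delta. A frequency of 2% is also ordinary for Vδ2 cells, and the quality metrics give no suggestion of damaged cells or doublets.

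The straightforward interpretation therefore holds. The cluster is a real γδ T cell population, and the methods differ because surprisal scoring preserves a rare signal carried by a few genes, which the leading principal components dilute.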